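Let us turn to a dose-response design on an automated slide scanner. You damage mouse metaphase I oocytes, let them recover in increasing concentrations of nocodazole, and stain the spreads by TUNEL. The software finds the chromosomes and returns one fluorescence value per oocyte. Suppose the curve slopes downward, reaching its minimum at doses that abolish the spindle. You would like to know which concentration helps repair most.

Before fitting that curve, ask to see the pictures. The scanner records only the label that an enzyme managed to attach. A damaged bivalent left to recover without microtubules loses its cross shape, and we infer that its breaks become less accessible. Your apparently best dose may simply conceal damage best.

Would a dose series on undamaged oocytes warn you? It would not, because their chromosomes stay organised. Staining just after damage would also look fine. You have to test the assay in cells that were injured and then left in the drug.

So, at every dose including zero, prepare undamaged, freshly damaged and recovered oocytes. Score cruciform bivalents and normal SMC3 and SMC4 axes, and distrust intensity comparisons wherever structure differs. Put companion oocytes through a comet assay, which lyses them and needs no labelling enzyme.

Now subtract the undamaged value from both the recovered and freshly damaged values, and divide the first result by the second. Do that for each assay and replicate. Where TUNEL falls but the comet fraction stays high, you are looking at undetected damage.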